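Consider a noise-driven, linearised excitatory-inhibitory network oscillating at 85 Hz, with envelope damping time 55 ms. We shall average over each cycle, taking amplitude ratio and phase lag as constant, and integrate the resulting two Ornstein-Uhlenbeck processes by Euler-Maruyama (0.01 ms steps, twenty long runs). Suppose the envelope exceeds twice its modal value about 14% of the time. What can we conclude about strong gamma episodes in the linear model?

The obvious reading is that strong gamma episodes arise routinely from noise filtered by a damped linear network. The two Ornstein-Uhlenbeck processes are independent Gaussian components of equal variance, so their combined amplitude has a Rayleigh distribution. The fraction of time spent above k times the mode is exp(−k²/2). For k = 2, this gives 13.5%, matching the simulated 14%.

This reading could fail if cycle averaging, with a fixed amplitude ratio and phase lag, removed fluctuations that contribute substantially to large excursions. That would require the envelope to change appreciably within the time over which we average. Here, one cycle lasts about 11.8 ms, so the damping time spans nearly five cycles. The small parameter governing the approximation is the damping rate divided by the angular frequency, roughly 18/534, or 0.03. The discarded fast terms are therefore small corrections. The ratio and lag will wander most when the amplitude is near zero, and will be best defined during the strong episodes we are counting.

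We can also check the answer without making the reduction. A stable linear network driven by additive Gaussian noise produces a stationary Gaussian signal, whose analytic-signal envelope is itself Rayleigh distributed. Averaging might slightly alter the variance, but measuring the threshold relative to the mode cancels that scale. The unreduced model therefore gives the same 13.5%. The 0.01 ms step is 5,500 times shorter than the damping time, making integration error negligible too.

The obvious reading holds. The linear network spends about one seventh of its time above twice its modal amplitude, and about 1% above three times that amplitude. The 55 ms damping time sets the timescale on which these episodes come and go, while their share of the record follows from Gaussian statistics. No nonlinear bursting mechanism is needed to produce them.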